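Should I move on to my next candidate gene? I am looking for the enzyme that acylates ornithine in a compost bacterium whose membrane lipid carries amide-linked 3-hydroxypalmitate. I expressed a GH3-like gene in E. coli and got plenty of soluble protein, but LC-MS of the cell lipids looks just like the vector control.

Keep it, because active GH3-like enzymes can yield nothing detectable in living E. coli. Screen crude lysate at pH 8 with 5–10 mM ATP, 10 mM MgCl₂, ornithine and free fatty acid sonicated with Triton X-100. Run palmitate and 3-hydroxypalmitate separately, since the hydroxy acid can give a far weaker signal despite being in the mature lipid. After 30–60 minutes at 30°C, extract and look for acyl ornithine ([M+H]⁺ 371.327 with palmitate), comparing against empty-vector and no-ATP reactions. This advice rests on one enzyme, so let the paired substrates show what yours prefers.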